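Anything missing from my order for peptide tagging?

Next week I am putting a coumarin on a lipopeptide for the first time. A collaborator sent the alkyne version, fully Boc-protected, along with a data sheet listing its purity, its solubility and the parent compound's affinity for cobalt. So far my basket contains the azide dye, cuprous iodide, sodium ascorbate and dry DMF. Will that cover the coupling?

Peptides that bind a transition metal can show zero conversion in this reaction even with every amine protected, probably because the remaining groups tie up the copper. That cobalt affinity is your cue to order 2,2′-bipyridine and use it on day one. I would guess at 0.2 equivalents, stirred with 0.2 of cuprous iodide before meeting the peptide, plus 0.4 of ascorbate, all under argon. There isn't much evidence, and not every lab has this trouble, so compare tiny reactions with and without it by LC-MS after two hours.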